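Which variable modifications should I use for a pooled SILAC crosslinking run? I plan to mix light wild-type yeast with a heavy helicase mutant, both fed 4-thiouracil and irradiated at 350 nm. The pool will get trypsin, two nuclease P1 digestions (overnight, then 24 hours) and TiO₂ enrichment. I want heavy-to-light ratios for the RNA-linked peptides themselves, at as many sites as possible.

Most people add just the monophosphate expected from P1, +306.0253 Da, which leaves out this workflow's most frequently identified adduct. That one is +385.9916 Da, and isotope labelling doesn't alter the chemistry. It contains an additional phosphate, mostly attached to the nucleotide rather than the peptide, by a route that hasn't been worked out. Keep your SILAC settings and the monophosphate, and run the search with and without +385.9916 at a 1% false discovery rate, since the payoff is uncertain. If you gain well-fragmented matches, quantify from the search containing both.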